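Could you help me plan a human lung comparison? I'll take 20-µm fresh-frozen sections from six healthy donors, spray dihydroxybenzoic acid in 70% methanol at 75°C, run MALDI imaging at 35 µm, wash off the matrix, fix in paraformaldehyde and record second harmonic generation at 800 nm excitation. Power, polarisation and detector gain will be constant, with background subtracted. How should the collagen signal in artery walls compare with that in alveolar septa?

Artery walls should give a clearly stronger signal than alveolar septa, with the brightest signal in the adventitia. Second harmonic generation, detected here at 400 nm, comes mainly from fibrillar collagens I and III. These form thick, ordered bundles around arteries, whereas septa contain sparse, fine fibres, and their basement membrane collagen IV contributes essentially nothing.

The preceding MALDI run is unlikely to alter that ranking. It would have to disrupt the fibrils, but the spray droplets cool rapidly, the matrix absorbs most of the laser energy, and washing removes lipids and small molecules while leaving cross-linked collagen behind. Compare mean intensity per tissue area, excluding airspaces, paired within each donor.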